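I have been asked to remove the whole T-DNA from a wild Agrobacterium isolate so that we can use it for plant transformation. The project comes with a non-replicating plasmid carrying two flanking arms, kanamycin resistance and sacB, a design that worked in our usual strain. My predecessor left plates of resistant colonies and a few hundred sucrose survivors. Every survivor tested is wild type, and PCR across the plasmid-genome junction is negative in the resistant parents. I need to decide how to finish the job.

Most people would pick more colonies or strengthen the sucrose selection. But sucrose only helps me recover a second crossover, and I have no sign of a first. Those colonies may be natively kanamycin resistant, so I will plate untransformed cells before choosing markers.

A suicide donor must integrate before it is lost, and success in our usual strain promises nothing here. A replicating donor should give recombination many more cells and generations. Resistance will then no longer mean integration, so I need to see the insert and the backbone separately.

I will use a pVS1 backbone without T-DNA borders, carrying sacB, its own resistance gene and eforRed. My arms will be about 1 kb each, beyond the outermost T-DNA borders. Between them go spectinomycin resistance and sfGFP, together flanked by directly repeated FRT sites.

After electroporating, I will select for three days at 28°C, starting with 100 µg/mL spectinomycin. Then I will grow about eight colonies separately overnight in liquid without antibiotics. I must not skip this, because streaking straight onto sucrose can give poor plasmid loss. The cultures go onto M9 with spectinomycin and 10% sucrose.

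I want green colonies with no red, since red means the backbone remains. I will restreak on the same medium, let the color develop, and confirm replacement with primers outside both arms.

Next I will introduce an unstable Flp plasmid and look for loss of green and a shorter amplicon. Growth without antibiotics and replica plating will identify clones that have lost that plasmid. Finally, I will sequence the genome to check the deletion and the remaining Ti plasmid, confirm that galls form with the parent but not the mutant, and test DNA delivery separately with a reporter.

One FRT scar will remain. The evidence for this design is thin, with no established frequency, so my first plates must tell me how much screening to plan.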